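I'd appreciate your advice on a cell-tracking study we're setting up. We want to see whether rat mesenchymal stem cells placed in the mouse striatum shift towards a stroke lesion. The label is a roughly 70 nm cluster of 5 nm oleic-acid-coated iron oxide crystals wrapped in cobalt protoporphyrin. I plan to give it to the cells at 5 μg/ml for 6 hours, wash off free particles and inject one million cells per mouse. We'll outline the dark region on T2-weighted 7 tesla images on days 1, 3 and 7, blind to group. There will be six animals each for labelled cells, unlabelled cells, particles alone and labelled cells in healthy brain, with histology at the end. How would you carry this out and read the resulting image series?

Clustered iron oxide shortens T2 strongly, so cells that take it up appear as a dark patch somewhat larger than the graft itself. Your dose is modest, and even roughly a picogram of iron per cell puts a microgram in one small deposit, which is readily visible at 7 tesla. You should see a bulk shift well, although scattered single cells will be missed.

The main question is whether moving iron could be in host macrophages that have eaten dead rat cells. Your design addresses that: the particles-alone group shows how the host redistributes label, and histology identifies which cells hold it. I would go ahead.

Confirm uptake and viability in each batch, match the particles-alone dose to the iron in the graft, and inject slowly at fixed coordinates, a millimetre or two from the lesion edge. Keep the imaging parameters constant and register each series to day 1 using anatomical landmarks, since oedema will change. Measure the dark region's centroid and leading edge along the axis towards the lesion, using the equivalent axis in healthy brains. The unlabelled group shows how much darkness comes from blood and the needle track.

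Progressive extension towards the lesion, exceeding that with particles alone or in healthy brain, supports directed migration. Confirm it by finding iron in cells positive for a rat-specific marker at the leading edge. An unchanged outline means there was no bulk movement detectable within the week.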